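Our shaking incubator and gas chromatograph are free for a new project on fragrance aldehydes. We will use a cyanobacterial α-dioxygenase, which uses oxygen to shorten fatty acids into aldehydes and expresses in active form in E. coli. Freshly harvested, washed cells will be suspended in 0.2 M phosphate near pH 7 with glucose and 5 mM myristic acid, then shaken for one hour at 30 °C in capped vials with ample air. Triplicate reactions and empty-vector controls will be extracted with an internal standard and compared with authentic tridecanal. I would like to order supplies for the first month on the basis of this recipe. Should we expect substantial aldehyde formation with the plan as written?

A peak matching authentic tridecanal, measured against an internal standard and absent from empty-vector cells, would be good evidence of product. It is also the right product to expect. The enzyme converts fourteen-carbon myristic acid to its 2-hydroperoxide, which spontaneously loses carbon dioxide and water to give the thirteen-carbon aldehyde. Tridecanal is not very volatile at 30 °C, so capped vials should retain it.

Could oxygen run out? Full conversion needs 5 µmol per mL of suspension, and each mL of air holds about 8 µmol. Cells respiring glucose will take a share, but several volumes of headspace with shaking should cover both demands for an hour. The enzyme needs no NADH, and 0.2 M phosphate should absorb the acid produced from glucose in that time.

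Substrate access is less obvious, because myristic acid will not fully dissolve at 5 mM near pH 7. However, the undispersed material replenishes the solution as it is consumed, and a fatty acid of this length partitions readily into membranes and can enter E. coli. That could limit how close we get to completion, but is unlikely to prevent substantial conversion by fresh cells containing active enzyme.

What we are assuming most is that the aldehyde survives. E. coli has aldehyde reductases, and glucose supplies their reducing power, so some tridecanol could form. Yet tridecanal is very poorly soluble in water and should collect in membranes and oily material, keeping its concentration around those soluble enzymes low. The incubation is also brief, and an overexpressed enzyme is competing against native levels of reductase. We would expect some side product over an hour, with most of the aldehyde remaining for extraction.

On balance, substantial tridecanal formation is likely, and we can be reasonably confident of that even though the exact yield is unknown. We should order the first month's supplies and run the recipe as written.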